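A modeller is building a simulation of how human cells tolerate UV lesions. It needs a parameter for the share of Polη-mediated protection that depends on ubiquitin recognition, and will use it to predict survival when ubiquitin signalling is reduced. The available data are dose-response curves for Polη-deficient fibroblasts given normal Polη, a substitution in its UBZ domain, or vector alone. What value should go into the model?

Start from what produces a curve. Protection requires that Polη be made, reach chromatin and work there. Let D be the UV dose leaving 37% survival in stable pools of comparable expression. For construct x, the fraction of protection lost is

L(x) = [D(wild type) − D(x)]/[D(wild type) − D(vector)].

As rough bookkeeping, treat losses as additive:

L(point mutant) = U + E.

Here U reflects absent ubiquitin binding, and E is any extra harm from carrying an altered domain. The existing curves give only the sum. E can be large, since UBZ point mutants can accumulate poorly on chromatin and rescue much worse than nuclear-targeted protein lacking the domain. Equal expression and confirmed loss of binding do not make E zero.

To eliminate E, eliminate the domain. Express residues 1–511, restoring nuclear import with a C-terminal localization signal. Then

L(truncation) = U + P + R,

where P comes from losing the PCNA-binding box PIP2, and R from losing RAD18-binding, REV1-binding and regulatory sites. A full-length PIP2 mutant measures P, which should be near zero. Subtraction gives

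U + R = [D(PIP2 mutant) − D(truncation)]/[D(wild type) − D(vector)].

R remains unknown, and could be negative if the fragment escapes regulation.

Next, look for physical evidence of E. For all constructs, with and without UV, remove soluble protein with mild detergent and release chromatin protein with micrococcal nuclease. Immunoblot both fractions beside whole-cell and insoluble material. Foci cannot report this, as PIP2 mutants lack them yet reach chromatin.

Finally, additivity fails where contacts are redundant, so U may look small while PCNA binding compensates. Substitute alanines for the conserved hydrophobic residues of all three PIP boxes in full-length Polη, and of PIP1 and PIP3 in the fragment. A larger L for that fragment supports a UBZ contribution.

If the point mutant is chromatin-depleted and loses more protection than the plain truncation, enter U + R as an approximate, probably partial, share. If they agree and load normally, their common value is better supported. E has no proven mechanism, and the evidence comes from short caffeine-containing assays with ectopic protein in transformed fibroblasts, so measure these terms under the conditions being simulated.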